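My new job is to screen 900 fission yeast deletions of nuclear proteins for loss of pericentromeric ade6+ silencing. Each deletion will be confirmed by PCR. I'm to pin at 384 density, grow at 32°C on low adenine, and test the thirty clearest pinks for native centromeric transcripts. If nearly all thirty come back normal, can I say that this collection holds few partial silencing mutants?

Libraries often contain strains that lack the advertised deletion, but the PCR covers that.

The weak link is arguing for absence from a short list picked on a faint, indirect sign. If other things can produce that sign, they compete for the available places, and a failed follow-up says more about the selection than about the collection.

My sign is a paler red, and plenty of deletions probably cause it without loosening heterochromatin. Real partial mutants could sit below thirtieth place, or show no convincing colour change. I'd be declaring them rare without having tested them, so the answer is no.

Growth on medium lacking adenine is the better selector. It gains little for strong defects, but known silencing genes make up something like a third of intermediate growers, against a tenth of pinks, although the evidence is narrow. I'll put quadruplicates on adenine-free PMG beside wild type, clr4Δ and sir2Δ, and read them around day five, once sir2Δ stands out from wild type. Scores will run from 1 for strong growth through 2 for intermediate and 3 for marginal to 4 for wild type. Every 1 and 2 gets RT-qPCR, however red, and pinkness alone earns no place.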